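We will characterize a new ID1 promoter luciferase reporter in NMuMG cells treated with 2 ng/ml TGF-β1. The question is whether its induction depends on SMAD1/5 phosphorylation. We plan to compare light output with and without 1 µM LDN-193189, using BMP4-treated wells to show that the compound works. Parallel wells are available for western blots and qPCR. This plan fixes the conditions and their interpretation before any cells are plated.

Dependence on SMAD1/5 will be judged from wells given 1 µM LDN-193189 together with 0.125 µM SB-431542, a TGFBR1 inhibitor. In NMuMG cells, LDN-193189 alone at this dose blocks SMAD1/5 phosphorylation induced by BMP4 but only partly reduces that induced by TGF-β. The BMP4 control could therefore pass while leftover phospho-SMAD1/5 kept driving the reporter, and we could wrongly describe that output as independent of SMAD1/5. The combination removes the detectable TGF-β-induced signal and largely spares SMAD2 phosphorylation.

1. Prepare three pretreatments with matched solvent: vehicle, 1 µM LDN-193189, and 1 µM LDN-193189 plus 0.125 µM SB-431542. Run each with and without 2 ng/ml TGF-β1. We will keep SB-431542 at this low dose because 10 µM abolishes both SMAD arms and would leave us unable to tell them apart.

2. Retain the BMP4 wells, with and without LDN-193189, solely as evidence that the compound is active.

3. Lyse parallel wells one hour after adding ligand, and blot for phospho-SMAD1/5, phospho-SMAD2 and a loading control. The phospho-SMAD1/5 response peaks around then and later returns to baseline unaided, so a blank lane from a late luciferase harvest would not demonstrate inhibition.

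4. Confirm that, under the combination, TGF-β produces no detectable rise in phospho-SMAD1/5 and still induces phospho-SMAD2.

5. Measure endogenous transcripts. Under the combination, we expect induction of ID1 and ID3 to fall sharply and induction of the SMAD3 target JUNB to persist.

6. Calculate reporter induction for each pretreatment as normalized luminescence with TGF-β divided by normalized luminescence without it.

Induction that survives LDN-193189 alone will not count as evidence of independence. We will describe the reporter as tracking the SMAD1/5 arm if its induction falls with endogenous ID1 under the combination while phospho-SMAD2 and JUNB induction are largely retained.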